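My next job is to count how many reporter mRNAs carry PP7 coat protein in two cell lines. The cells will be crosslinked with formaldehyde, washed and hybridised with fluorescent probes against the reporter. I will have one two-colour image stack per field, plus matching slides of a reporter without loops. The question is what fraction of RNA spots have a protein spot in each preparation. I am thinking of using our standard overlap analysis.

Would timing matter here? In live U-2 OS cells, tandem PP7 coat protein leaves a single loop on anchored mRNA within seconds, so occasional frames miss most visits. But my samples will be crosslinked, and nothing exchanges while I image. One stack is enough, and fast movies or a weaker loop would add nothing to this count. I'll align the channels, detect spots and divide the RNAs with overlapping protein by all RNAs, using the loop-free slides for background. I'll run the standard analysis and report colocalisation in the fixed samples.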